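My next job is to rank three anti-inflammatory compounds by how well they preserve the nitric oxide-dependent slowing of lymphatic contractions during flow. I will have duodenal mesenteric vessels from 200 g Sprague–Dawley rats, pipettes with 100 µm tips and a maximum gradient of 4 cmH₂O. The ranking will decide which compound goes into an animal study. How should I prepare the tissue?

I need vehicle controls that actually slow. Pieces with three or four valves rarely do under these conditions, so every compound could look alike. Most two-valve pieces respond, even if length may not explain the entire difference. Supplementing long pieces with 1 mM luminal L-arginine usually brings out a response, but L-NAME then often fails to block it, spoiling my nitric oxide readout. I will use unsupplemented two-valve segments, measure slowing before and after 20–30 minutes of 100 µM L-NAME, and rank the compounds by how much blockable slowing remains.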